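A gel shift with competitor DNA is meant to tell me whether a protein prefers one sequence. I read that a flood of random DNA can erase the labelled band even for a selective protein, possibly because so many poor binding sites leave little protein for the probe.

Peptide searches have a similar weakness. Each mass spectrum goes to its best-scoring candidate, so a database padded with doubtful predictions lets wrong sequences take spectra from true ones. In both, the wanted pairing can vanish with nothing wrong in either partner, apparently because there is only so much to claim.

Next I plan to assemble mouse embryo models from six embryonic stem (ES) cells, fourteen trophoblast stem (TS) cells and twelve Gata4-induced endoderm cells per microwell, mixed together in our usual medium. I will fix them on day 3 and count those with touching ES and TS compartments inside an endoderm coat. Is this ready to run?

Two of my cell types need room on one small cluster, and filling it with either could exclude the other. The ES surface is my protein or spectrum, TS is the rightful partner, and endoderm is the rival. I could get a poor yield and blame perfectly good TS cells.

With conventional extraembryonic endoderm (XEN) lines, number alone can change the arrangement. XEN holds ES more strongly than TS does, and about ten cells can enclose the cluster, whereas five leave TS room. Reports differ between labs, and induced cells may rank differently, so this is only a suspicion for mine.

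The plan needs a pilot. I will compare contact angles in endoderm–ES and TS–ES doublets after an hour, taking larger angles to suggest stronger adhesion. Then I will seed five, eight and twelve endoderm cells with the others fixed, stain all three lineages on days 1 and 3, and choose a dose that keeps ES–TS contact while eventually coating both.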